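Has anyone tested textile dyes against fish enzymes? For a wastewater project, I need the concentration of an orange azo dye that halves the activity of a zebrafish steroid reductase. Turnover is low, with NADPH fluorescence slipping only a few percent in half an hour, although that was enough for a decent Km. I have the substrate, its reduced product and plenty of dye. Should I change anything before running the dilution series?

Yes, switch to quantifying the reduced steroid by LC-MS or GC-MS. Your dye can dim NADPH, and inhibited reactions this slow may lose less signal than enzyme-free blanks. Neither a decent Km nor dye-matched calibration rescues a negative net rate.

Check that only one product forms. Stop the incubations at a fixed time while formation remains linear, add internal standard and calibrate with your authentic product. Confirm product-free blanks, then fit relative activity against dye concentration.

I am extrapolating from another enzyme, so compare both readouts in a few wells.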